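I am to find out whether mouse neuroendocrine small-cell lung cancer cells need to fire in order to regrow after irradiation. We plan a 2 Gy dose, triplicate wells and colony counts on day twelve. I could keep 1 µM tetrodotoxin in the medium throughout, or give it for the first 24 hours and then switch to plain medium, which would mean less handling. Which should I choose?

The second option leaves eleven days between the end of the intervention and the answer. I would be trusting an effect to stay put while the system is free to undo it. Tiny fibrin clots sent into a rat's brain really do block vessels, yet they can be gone within a day, leaving a late observer nothing to count.

My temporary obstruction is the channel block, and it may do worse than vanish. In unirradiated cultures of these cells, continuous tetrodotoxin reduces colonies, but a day's treatment followed by washout increases them. The cells probably compensate for silence and then overshoot. I don't know whether irradiation changes this, but I could end up reporting that firing hinders recovery when I had actually stimulated it.

So I will keep the blocker present for all twelve days, including every feed, because testing a need for firing means inhibiting it while the colonies grow. I will normalise each irradiated group to unirradiated wells given the same drug or vehicle, and include non-excitable cells, which should not respond to the blocker. If I add a washout arm, I will measure the activity marker phospho-CREB before, during and several times after block, and treat that arm as possible stimulation.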